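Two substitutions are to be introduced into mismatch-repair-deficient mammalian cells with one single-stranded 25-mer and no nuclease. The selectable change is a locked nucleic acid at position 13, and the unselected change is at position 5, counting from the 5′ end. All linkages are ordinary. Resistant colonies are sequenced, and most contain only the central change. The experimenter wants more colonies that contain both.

**Why does the outer change disappear?** An endonuclease apparently cuts the annealed oligo between the changes, discarding its 5′ arm.

**What should be redesigned?** Make the three linkages immediately 3′ of the outer change phosphorothioate: 5–6, 6–7 and 7–8. Retention can rise from about one in ten to nine in ten. Evidence comes from one locus and position, so pilot protected and unprotected oligos together.

**Would another placement do?** Protecting the 5′ terminus gains nothing against an internal cut. A block further inward gives only partial rescue, probably because cleavable bonds remain beside the mutation.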